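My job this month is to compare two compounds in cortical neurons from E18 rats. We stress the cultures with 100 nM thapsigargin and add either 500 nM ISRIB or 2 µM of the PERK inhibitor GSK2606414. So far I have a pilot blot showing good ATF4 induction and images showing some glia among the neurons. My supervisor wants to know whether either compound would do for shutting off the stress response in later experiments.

I first have to split "shutting off" into two questions, because ATF4 and general translation can part ways in these neurons. I expect both compounds to bring back some protein synthesis, but only the PERK inhibitor to remove most of the ATF4. A blot alone would make ISRIB look inert, and a translation assay alone would make the two look equivalent.

So I need both measurements across four groups: vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with GSK2606414. The last tells me whether ATF4 is suppressible in our preparation. I'll treat HEK293 cells on the same day from the same ISRIB tube. Losing ATF4 there would rule out a spoiled stock.

The glia matter because their ATF4 should respond to ISRIB, and I could mistake that for a neuronal effect in a lysate. I'll fix coverslips at about 6 and 24 hours, stain for ATF4 and MAP2, and score background-subtracted nuclear ATF4 separately in cells with and without MAP2.

For translation, I'll treat for five hours, pulse for 30 minutes with 50 µM homopropargylglycine in medium lacking methionine, and read individual neurons after click detection. A cycloheximide well will define the floor.

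Then I'll put everything on one scale: fraction reversed = (stress alone − stress with compound)/(stress alone − vehicle). Zero means no effect, and one means a return to baseline. If ISRIB gives a partial value for translation and nearly zero for neuronal ATF4, it is active but selective. I'll also probe CHOP and heme oxygenase 1, which should persist if ATF4 is still functioning.

The evidence for this split is thin and reports conflict, so our own cultures have to settle it. If it holds, I'll tell my supervisor that we cannot swap the compounds, and that experiments needing ATF4 suppressed call for the PERK inhibitor.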